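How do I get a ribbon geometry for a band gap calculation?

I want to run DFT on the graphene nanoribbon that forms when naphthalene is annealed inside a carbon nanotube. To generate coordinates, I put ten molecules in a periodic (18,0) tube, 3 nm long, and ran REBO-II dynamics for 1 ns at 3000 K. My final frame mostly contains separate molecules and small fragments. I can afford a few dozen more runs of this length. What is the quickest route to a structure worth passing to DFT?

Best answer: Weaken the C–H bond, but only slightly. Standard REBO-II holds hydrogen so tightly that it blocks fusion on this timescale, and heating further destabilizes the tube. Stripping the hydrogen off is tempting, but it also caps the edges and keeps the ribbon flat. Without enough of it, you may end up calculating the gap of a cage.

1. In the C–H attraction, B·exp(−βr), change only β, from 1.4344 to 1.54 Å⁻¹. The isolated bond energy falls from 4.53 to about 3.8 eV, within the useful range of roughly 3.7–4.0 eV. Leave every hydrogen in the cell so it can reattach.

2. If you prefer another edit, check the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with the C–H parameters. Cutting B by 20% already overshoots, giving about 3.2 eV.

3. Keep your loading of about 33 carbons per nanometer and make the tube flexible. Include Lennard-Jones interactions between wall and guest carbons, with ε = 0.00284 eV and σ = 3.4 Å.

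4. Use NVT dynamics with a 0.1 fs step and 0.01 ps damping. Heat at 100 K/ps to 3000 K, hold for 1 ns and minimize.

5. Scan β from 1.50 to 1.57 in steps of 0.01, since the window may be only a step or two wide.

6. Choose a product with many hexagons, a mean guest atom distance of about 0.6–0.8 Å from the best-fit plane, and about 0.26–0.31 bound hydrogens per guest carbon. Inspect it, because cages contain hexagons too. Raise β for hydrogen-rich fragments and lower it for bare, curled carbon.

7. If nothing fuses, rerun without hydrogen as a diagnostic. Fused rings then identify C–H chemistry as the obstacle.

Sensitivity to packing is unknown, so repeat with several starting arrangements. This tuned, catalyst-free model supplies candidate geometries for DFT, but cannot establish real rates, mechanisms or product preferences.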